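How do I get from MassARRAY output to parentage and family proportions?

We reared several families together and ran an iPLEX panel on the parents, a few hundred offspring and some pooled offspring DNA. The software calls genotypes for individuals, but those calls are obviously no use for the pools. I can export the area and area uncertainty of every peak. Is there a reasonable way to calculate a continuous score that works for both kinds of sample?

**Accepted answer**

The standard recipe is B/(A + B) on raw areas, adjusted for heterozygote imbalance, and its weakness is that it assumes a missing allele reads zero. Such alleles often pick up some area, probably baseline noise. A stray 1.5 beside a real peak of 8.5 makes a homozygote look like a 15% mixture. Steps 1 and 5 below matter most.

1. **Take each area minus its own uncertainty.** Call the results x (allele A) and y (allele B). Homozygote clusters can shrink considerably, while heterozygotes hardly shift.
2. Drop assays where x + y is under roughly 3. Look through the no-calls to adjust this, retaining those with enough signal. Then replace negatives with zero.
3. Score everything as p = atan2(y, x)/(π/2), working in radians. The angle isn't demonstrably better than a plain ratio.
4. From all called individuals, get the mean and SD of p for each genotype at each SNP. An individual's genotype probabilities are the three normal densities at its p, scaled to total one.
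5. **Calibrate pools on all three means.** Join (mean_AA, 0), (mean_AB, 0.5) and (mean_BB, 1) with straight lines and read off the frequency, clamping beyond the ends. A homozygote cluster can sit a quarter of the scale from its ideal position, and centring the heterozygotes won't repair that.
6. Fit pool frequencies to the families' parental mean frequencies with nonnegative least squares, then rescale to sum to one. Weight each SNP by the squared Welch t-statistic of the two clusters surrounding the pool's p. Expect only rough answers from 50 SNPs and a dozen families.
7. Run parentage again with a 1% genotype error rate, because narrow clusters can let one discordant SNP change the family. Neither version is proven superior, but allow for error if your heterozygotes sometimes drop a peak.

The evidence for subtraction is thin and doesn't cover downstream accuracy, so plot sqrt(x² + y²) against p before and after to see whether your panel benefits. Also check some pools against individually typed members, as weak real peaks from rare alleles could vanish.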